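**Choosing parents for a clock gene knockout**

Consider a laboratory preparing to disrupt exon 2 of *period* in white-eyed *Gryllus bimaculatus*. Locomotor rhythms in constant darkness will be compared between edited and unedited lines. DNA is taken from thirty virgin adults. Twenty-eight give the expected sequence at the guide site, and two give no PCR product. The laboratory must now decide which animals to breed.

None is yet cleared. This strain can carry a large *period* deletion that removes exon 2 and mimics a knockout, although its prevalence is unknown. Homozygotes give no product, while carriers read as wild type because only their intact chromosome amplifies.

Retest the two failures at exons 1, 2 and 3 with an unlinked control. Repeated loss of only exons 2 and 3 suggests the deletion. Then measure exon 2 in every candidate by validated quantitative PCR against a single-copy autosomal reference. Breed only animals with ratios near 1, since carriers give about 0.5.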